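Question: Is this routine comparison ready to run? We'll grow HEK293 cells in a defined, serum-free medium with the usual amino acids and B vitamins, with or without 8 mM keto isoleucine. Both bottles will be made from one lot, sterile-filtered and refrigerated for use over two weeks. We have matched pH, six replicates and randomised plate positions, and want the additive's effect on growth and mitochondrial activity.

Best answer: I'd look first at the fortnight during which your additive is stored with everything else. Filtering stops microbes, but neither it nor refrigeration necessarily stops chemistry, and starting materials can dwindle as they wait. Metabolite chemists see this when an amino compound from beetle droppings converts by itself during purification, creating what looks like the work of an enzyme.

In your case, a nutrient could dwindle in the treated bottle alone. If that depressed growth or mitochondrial activity, you would blame a direct action on the cells.

The first candidate is riboflavin, the source of flavin cofactors. In CHO medium, 10 mM keto isoleucine can substantially deplete it even before use. Thiamine, despite forming adducts when warm, stays essentially unchanged. Your medium and dose differ, so this is only a suspicion, but a cell-free pilot would settle it.

Measure riboflavin in both finished media by LC-MS with a labelled internal standard: fresh, after one and two weeks in the fridge, and after your longest interval at 37 °C. If the bottles agree throughout, run as planned. If they diverge beyond assay variability, try adding the keto acid just before use or restoring the vitamin, and confirm by another assay that the media now match.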